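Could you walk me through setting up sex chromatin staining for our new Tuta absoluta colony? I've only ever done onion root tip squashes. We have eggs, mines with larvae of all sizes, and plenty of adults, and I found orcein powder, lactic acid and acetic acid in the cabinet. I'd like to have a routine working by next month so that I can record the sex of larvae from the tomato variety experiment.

Start with Malpighian tubules from the largest larvae. Unlike root tips, they need no hydrolysis.

- Dissolve 1 g orcein in 25 ml warm glacial acetic acid in a hood, add 25 ml lactic acid, cool and filter.
- Chill a larva, pull out the gut in saline and collect the fine threads at the midgut and hindgut junction.
- Fix for two minutes in fresh 3:1 ethanol and acetic acid.
- Stain for five minutes, add a coverslip and press gently.
- Examine 20 or more large nuclei at 400x. Females should show a recurring dark body that males lack.

First confirm the difference on ten adults of each sex, identified by genitalia, then check some fourth instars against their gonads, since in some moths the body dwindles in late larvae or fragments in adults. If females show it reliably, sample your experiment at fourth instar, when dissection is easiest. Otherwise, test younger larvae or use the gonads.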